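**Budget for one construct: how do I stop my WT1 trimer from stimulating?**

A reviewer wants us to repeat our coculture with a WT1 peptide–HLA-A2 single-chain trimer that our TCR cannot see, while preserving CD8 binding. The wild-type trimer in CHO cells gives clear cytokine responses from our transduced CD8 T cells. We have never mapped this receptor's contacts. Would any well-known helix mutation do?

**Accepted answer**

No. Spend your one construct on V152E, numbered from the mature heavy chain, and keep the WT1 peptide. It can abolish recognition where other helix changes fail. The better-known K66A may leave enough recognition to trigger sensitive T cells, and it can cut surface expression even though the peptide is linked. Few TCRs have been tested against V152E, so check yours. With expression high and matched to wild type, a three-hour coculture should give no more CD107a, IFN-γ or TNF than untransfected targets do.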